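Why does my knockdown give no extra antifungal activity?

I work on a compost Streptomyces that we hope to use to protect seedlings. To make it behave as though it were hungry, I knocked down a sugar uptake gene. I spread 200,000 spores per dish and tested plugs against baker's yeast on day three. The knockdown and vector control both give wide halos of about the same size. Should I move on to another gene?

Try fewer spores first. A packed lawn can trigger production by itself, probably by exhausting its food, so your control may be just as hungry as your knockdown.

Spread 100 µL of each strain at 10⁴ viable spores per mL, giving 10³ per plate. Use 20 mL of R2YE without added phosphate per 9 cm dish. Support for this approach is thin, comes from ATP-draining constructs and varies among labs, so test it in your isolate by also plating 10⁴ and 10⁵ spores.

Incubate at 28 °C and sample equally covered patches on days two, three and four. Pick conditions where both strains grow reliably and the control halo stays small, then repeat independently. If the control is still strong, go sparser or earlier. Get dry weights from parallel cellophane plates, since the knockdown could alter growth.

Before abandoning the gene, run mycelium and agar extracts on the same LC-MS instrument. Halo width rises only with the logarithm of concentration, and similar halos can hide large differences in particular compounds.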